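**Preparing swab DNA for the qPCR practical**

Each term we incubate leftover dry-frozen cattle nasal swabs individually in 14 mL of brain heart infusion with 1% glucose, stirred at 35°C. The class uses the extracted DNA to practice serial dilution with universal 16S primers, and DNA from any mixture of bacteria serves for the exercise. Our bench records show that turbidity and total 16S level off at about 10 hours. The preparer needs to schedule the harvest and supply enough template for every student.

Harvest at the total-growth plateau. That rule can fail when a particular species must be detected, because a late grower such as *Histophilus somni* may peak hours afterward and needs its own curve from known-positive swabs. This practical accepts any bacterial DNA, so total 16S already measures what is wanted.

1. Start the swabs alongside an uninoculated broth, which will reveal contaminated medium.
2. Check turbidity at 8 and 10 hours, because an unusually sparse swab may lag behind the recorded curve.
3. Pellet 1 mL portions at about 10 hours. Waiting longer changes the mixture but adds little template.
4. Extract and pool the DNA so that every student receives the same material. Include an extraction blank, since reagents can carry bacterial DNA.
5. Test a tenfold dilution series with the class primers. Choose a range that amplifies well ahead of the blank, so that background does not flatten the students' curves.
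6. Freeze single-use aliquots to avoid repeated thawing. Label them as cultured material, because their composition no longer represents the nose.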